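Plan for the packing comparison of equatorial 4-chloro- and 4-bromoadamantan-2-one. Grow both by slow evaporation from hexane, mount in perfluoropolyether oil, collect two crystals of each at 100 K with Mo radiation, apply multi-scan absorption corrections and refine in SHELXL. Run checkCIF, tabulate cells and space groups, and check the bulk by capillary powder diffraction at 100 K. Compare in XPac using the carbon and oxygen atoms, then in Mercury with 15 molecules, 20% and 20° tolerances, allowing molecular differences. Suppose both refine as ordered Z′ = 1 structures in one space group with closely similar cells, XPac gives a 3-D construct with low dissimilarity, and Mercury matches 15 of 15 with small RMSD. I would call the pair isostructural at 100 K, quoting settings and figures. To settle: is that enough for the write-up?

Let us follow the crystals from the vial to the overlay and see whether anything could manufacture a match. Hexane could enter the lattice and give us solvates, but included solvent would show up as residual density or suspicious voids during refinement and checkCIF. Small cage ketones may also sublime during slow evaporation, although that costs us material without altering the surviving crystals. Perfluoropolyether oil is a very poor solvent for such compounds, so it is unlikely to dissolve or recrystallize them.

Cooling deserves more thought, because adamantane derivatives often form orientationally disordered phases that order at low temperature. The cold stream could therefore trigger a transition, cause twinning or trap a metastable form. However, we have ordered refinements, two crystals of each compound and a claim confined to 100 K, so different behavior at room temperature would not contradict us. Grinding for the capillary could also transform a soft solid, but we would see that as disagreement with the calculated pattern at the same temperature.

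Next we have the beam. Bromine absorbs Mo radiation appreciably, yet a multi-scan correction should be adequate for ordinary crystal sizes, and residual errors mostly affect displacement parameters. Neither absorption nor slight carbon–halogen bond damage could plausibly make different packings look identical.

Could the software flatter us? Using only carbon and oxygen in XPac, and allowing molecular differences in Mercury, sets aside the very atom that differs. But the cage is rigid, both halogens are equatorial, and the carbonyl marks each molecule's orientation. The tolerances might admit a loose match, but the small RMSD and low dissimilarity show that this one is close. The common space group, similar cells and three-dimensional construct also exclude a resemblance limited to layers.

I see little remaining risk and am confident that these results would be enough. We can go ahead with the write-up as planned, calling the pair isostructural at 100 K and quoting the settings and figures.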